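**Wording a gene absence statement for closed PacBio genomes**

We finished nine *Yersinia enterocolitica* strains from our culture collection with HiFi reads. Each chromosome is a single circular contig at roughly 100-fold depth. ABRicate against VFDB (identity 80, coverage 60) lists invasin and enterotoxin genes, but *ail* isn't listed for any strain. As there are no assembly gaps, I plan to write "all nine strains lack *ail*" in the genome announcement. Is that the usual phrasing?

**Best answer**

Hold that sentence for now. Closing a chromosome removes gaps, but it does nothing to bring your gene closer to the database's copy. If that copy comes from another *Yersinia*, a perfectly sequenced *ail* may fall below 80% identity. That explanation is likely rather than proven, but your settings can miss every carrier in this species while still reporting other genes.

See which organism your VFDB entry names. Then download a biotype 2/3 or 4 genome known to contain *ail* and run your exact command on it. Don't substitute *Y. pseudotuberculosis*, which can pass when your species fails. If the carrier comes back blank, your nine blanks tell you nothing.

Next, run Bakta on the strains and align possible Ail proteins to a *Y. enterocolitica* reference, since OmpX can attract similar labels. Set acceptance limits using known positive and negative genomes. A strain with *ystA* but no *ail* deserves another look.

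Publish those confirmed calls, stating your method, database version, cutoffs and control outcome. Until then, the accurate word is "undetermined".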